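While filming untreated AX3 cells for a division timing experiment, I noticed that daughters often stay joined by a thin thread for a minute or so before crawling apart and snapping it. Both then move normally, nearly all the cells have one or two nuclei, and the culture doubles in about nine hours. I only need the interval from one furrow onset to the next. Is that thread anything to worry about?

No, that thread is the normal last stage of cytokinesis. Dictyostelium daughters commonly stay linked by a thin cytoplasmic bridge, which breaks as they crawl apart. A nine-hour doubling time and mostly one or two nuclei per cell are just what you'd expect from healthy axenic AX3.

It doesn't affect your measurement either, because furrow onset comes before the thread forms. Pick one definition, such as the first frame with a visible indentation on both sides of the elongated cell, and time each daughter from its mother's furrow onset to its own. Frames every 30 to 60 seconds are plenty to catch that.

Film for long enough to include the slower cells, ideally 20 to 24 hours, since a short movie biases the intervals towards fast dividers. Starting at low density makes the daughters much easier to follow. If an occasional pair merges back together or a cell splits into three, flag that lineage and report it separately.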